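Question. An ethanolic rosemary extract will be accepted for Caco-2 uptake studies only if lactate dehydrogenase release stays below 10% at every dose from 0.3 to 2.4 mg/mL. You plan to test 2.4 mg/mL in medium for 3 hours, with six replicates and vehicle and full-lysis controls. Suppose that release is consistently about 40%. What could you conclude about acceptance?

Model answer. A poorly soluble mixture is being tested at its highest concentration alone. Such materials can become less active as loading rises, so the test may understate their effect. With ethanolic extracts, high doses can look harmless, possibly because damaging constituents precipitate, while lower doses cause heavy leakage.

That may well be happening here, and the 40% need not be the maximum. However, the reversal can corrupt this decision only by producing a false pass. The criterion requires every dose to pass, and one has clearly failed. Whether lower doses prove gentler or harsher, the outcome is the same. Reject the extract and report the release at 2.4 mg/mL. No further doses are needed.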